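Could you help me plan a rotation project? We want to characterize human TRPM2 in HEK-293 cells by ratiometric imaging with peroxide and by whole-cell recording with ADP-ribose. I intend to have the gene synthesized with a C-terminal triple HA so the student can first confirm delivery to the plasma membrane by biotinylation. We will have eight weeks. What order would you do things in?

Start by editing the synthesis order so that it encodes one HA copy followed immediately by a stop codon, and request an untagged version too. The triple tag would cost you nearly the entire peroxide response, and that construct yields only small ADP-ribose currents. It still arrives at the membrane at the right size, so your student's first check would approve an impaired channel. Dropping the two extra repeats largely restores activity.

When the DNA arrives, work in this order:

1. Transfect tagged, untagged and mock cells side by side.
2. Record Fura-2 responses to 10 mM H2O2 in all three groups.
3. Measure current densities with the same ADP-ribose and pipette calcium throughout. The single-HA channel gives robust currents at 0.2 mM ADP-ribose, but you need the untagged comparison to learn how close to normal they are.
4. Confirm detection with anti-HA. For a weak band, first try optimizing the blot or loading more protein instead of adding epitopes.

Then do the biotinylation with the construct that has passed both functional tests.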